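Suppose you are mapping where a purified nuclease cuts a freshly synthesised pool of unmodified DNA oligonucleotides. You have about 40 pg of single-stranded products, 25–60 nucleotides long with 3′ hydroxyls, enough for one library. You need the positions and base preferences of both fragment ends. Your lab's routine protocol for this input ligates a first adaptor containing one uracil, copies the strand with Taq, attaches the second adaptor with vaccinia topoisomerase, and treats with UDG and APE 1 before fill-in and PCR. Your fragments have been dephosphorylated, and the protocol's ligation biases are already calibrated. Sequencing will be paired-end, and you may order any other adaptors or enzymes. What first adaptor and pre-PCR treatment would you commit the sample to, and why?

Forty picograms of fragments averaging forty nucleotides is about three femtomoles, or nearly two billion molecules. Even one percent recovery leaves around twenty million, so counting should be ample. With only one library, my concern is anything that systematically changes which ends get read.

The obvious suspect is UDG with APE 1, because it would cut an insert containing uracil as readily as the adaptor. In old or damaged DNA, that could selectively remove molecules with deaminated cytosines and distort the apparent base preferences. These oligonucleotides, however, are fresh and unmodified. Single-stranded cytosine deaminates at very roughly one in a hundred thousand per day at 37 °C. With ten cytosines per fragment, that affects about one molecule in ten thousand daily. Even if synthesis and heating contributed a hundred times more, I would lose around one percent, too little to create a convincing cleavage preference.

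APE 1 can also attack abasic sites and trim 3′ ends. Abasic sites should be rare here, the trimming is far slower than its intended incision, and both insert boundaries are already joined to adaptors by then. Taq errors should affect under one percent of these short inserts and will seldom move an endpoint. Its untemplated A is a predictable part of the junction, and paired reads will cover each insert completely.

Ligation preferences could plausibly reach severalfold, dwarfing all of those effects, but they are already calibrated for this adaptor and workflow. A different cleavable base or enzyme would put that calibration and the only sample at risk to avoid a negligible loss. Incomplete synthesis products could mimic cut ends, though changing the adaptor would not distinguish them.

I would commit the sample to the routine single-uracil first adaptor, with UDG and APE 1 before fill-in and PCR. My one precaution would be a parallel library from the undigested pool, to identify pre-existing ends. I am highly confident in that choice.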